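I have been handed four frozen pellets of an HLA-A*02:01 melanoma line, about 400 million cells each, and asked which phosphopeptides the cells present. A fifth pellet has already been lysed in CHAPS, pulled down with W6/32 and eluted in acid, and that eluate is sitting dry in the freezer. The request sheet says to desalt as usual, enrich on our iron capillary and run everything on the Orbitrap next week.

What catches my eye is that these scarce peptides come out of a detergent lysate. Our usual C18 tip can concentrate detergent and polymers alongside them, suppressing ionization, while hydrophilic peptides wash away. A*02:01 also has hydrophobic ligands, so limiting acetonitrile to hold back β2-microglobulin could cost up to a fifth of them. I will use a hydrophilic interaction (HILIC) tip.

DNA must go first, or it may plug the capillary. The pellets get 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, with no EDTA to sequester the magnesium. The dried eluate gets 5 U in 100 µL of 20 mM Tris (pH 8) with 2 mM MgCl₂ for an hour at 37 °C, though histones may remain. I will add phosphopeptide standards before cleanup to follow recovery and esterification.

I will pack 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) over glass fiber at 350 × g. My binding solvent is 90% acetonitrile with 20 mM ammonium formate (pH 3). The tip gets 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, then binding solvent twice.

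I will dissolve the dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, load, and wash with 100 µL binding solvent. Elution takes two 100 µL portions of 50% acetonitrile/0.2% acetic acid, since unbuffered formic acid would release proteins. An unenriched aliquot will reveal polymers, β2-microglobulin and how much peptide I have.

After drying, and drying twice more from methanol, I will esterify in the hood with 80 µL of anhydrous 3 M methanolic HCl for only 15 minutes, dry, and repeat. Longer reactions add side products. The residue goes onto Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. My search needs +14.0157 Da on Asp, Glu and C-termini.

Evidence that HILIC helps phosphopeptides specifically is thin, so I will split one eluate between both cleanups.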